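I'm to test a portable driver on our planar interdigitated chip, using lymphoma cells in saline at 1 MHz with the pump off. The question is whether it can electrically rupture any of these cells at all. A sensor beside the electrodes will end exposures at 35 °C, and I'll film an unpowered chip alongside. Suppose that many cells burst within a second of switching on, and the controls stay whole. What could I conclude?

Motionless cells in a patchy field make me pause, because a force that steers its targets into weak spots can hide a treatment's power. On such chips, negative dielectrophoresis parks red cells over the electrode centres, sparing them at voltages that lyse them in flow. My cells may well do likewise.

But that misleads only if I interpret survival, by quoting a minimum voltage or declaring the driver useless. Shelter can save a cell and cannot burst one. My question rests entirely on those that burst, and the temperature limit and controls cover heating and spontaneous damage.

I could therefore conclude that the driver can rupture these cells. I'll keep the pump off, film the switch-on, compare it with the control, and report that result.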